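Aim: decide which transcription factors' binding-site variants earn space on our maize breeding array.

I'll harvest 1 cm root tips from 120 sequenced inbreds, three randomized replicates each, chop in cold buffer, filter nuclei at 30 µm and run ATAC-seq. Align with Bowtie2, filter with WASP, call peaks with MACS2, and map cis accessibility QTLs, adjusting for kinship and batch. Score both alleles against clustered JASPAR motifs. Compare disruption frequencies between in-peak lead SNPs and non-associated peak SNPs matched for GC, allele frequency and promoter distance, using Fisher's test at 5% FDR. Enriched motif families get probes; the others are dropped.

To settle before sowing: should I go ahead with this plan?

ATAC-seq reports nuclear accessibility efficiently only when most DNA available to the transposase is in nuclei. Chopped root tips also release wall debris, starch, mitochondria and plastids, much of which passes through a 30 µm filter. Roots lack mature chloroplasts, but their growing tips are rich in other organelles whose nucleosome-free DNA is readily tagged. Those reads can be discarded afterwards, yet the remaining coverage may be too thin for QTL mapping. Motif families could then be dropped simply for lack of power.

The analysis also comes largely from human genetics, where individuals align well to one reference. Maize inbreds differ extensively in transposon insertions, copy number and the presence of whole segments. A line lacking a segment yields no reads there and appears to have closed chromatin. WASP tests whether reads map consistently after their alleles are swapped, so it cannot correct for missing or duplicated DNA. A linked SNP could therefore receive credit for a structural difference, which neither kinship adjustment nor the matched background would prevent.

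Both problems can be spotted in routine read and coverage checks. Would a useful family still fail with perfect data? Root tips contain cap, meristem, epidermal, cortical and vascular cells, each with its own active factors, yet the test pools all their peaks. A factor working everywhere contributes QTLs throughout that pool. One working in a single cell type affects few peaks, and its signal is diluted by unrelated QTLs and by motif matches in regions where it never binds. Covariate matching leaves this dilution intact, so such families risk being dropped systematically.

Sowing and bulk mapping can go ahead, but enrichment should also be tested by cell type. Take each type's accessible regions from single-cell ATAC data on comparable maize root tips. One genotype will do, since it only defines regions. Within each set, compare lead SNPs with matched non-associated SNPs from that same set, because restricting only the leads would confuse ordinary motif content with genetic effects. Apply the 5% FDR across all motif and set combinations, and award probes for either these hits or pooled ones. QTLs too weak to detect in bulk will remain unseen.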